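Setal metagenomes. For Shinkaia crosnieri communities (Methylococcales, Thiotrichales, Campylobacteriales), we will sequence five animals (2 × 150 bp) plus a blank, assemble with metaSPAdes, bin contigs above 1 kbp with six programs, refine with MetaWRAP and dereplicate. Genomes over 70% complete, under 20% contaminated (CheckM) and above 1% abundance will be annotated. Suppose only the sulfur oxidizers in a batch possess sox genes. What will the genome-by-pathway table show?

Binning groups contigs by sequence composition and by coverage across samples, and the table credits each genome with whatever genes its contigs carry. A sulfur oxidizer's contig could therefore end up in a methanotroph bin, particularly if it is short, and a 20% contamination limit would not exclude it.

For that to change the picture, however, the misplaced DNA would have to include the sox genes specifically, which make up well under 1% of a sulfur oxidizer's genome, and enough of them to form a pathway. Genomes above 1% abundance generally have good coverage, five animals provide differing abundance profiles, and MetaWRAP selects the better bins from the alternatives. The three orders are also distinct lineages, and most binning confusion occurs between close relatives. An occasional stray gene is possible, but complete Sox systems recurring across methanotroph genomes are very unlikely.

The table should thus show sox genes concentrated in the Thiotrichales and Campylobacteriales, with the thiosulfate oxidation pathway absent from the Methylococcales. The latter should instead carry methane monooxygenase (pmoCAB), methanol dehydrogenase and the ribulose monophosphate pathway. Some sulfur oxidizers will show gaps in the sox set, because genomes may be only 70% complete and some lineages naturally lack soxCD. Scored by pathway completeness, the result is a division of metabolic potential, with methane oxidation in the Methylococcales and Sox-mediated thiosulfate oxidation in the other two orders.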